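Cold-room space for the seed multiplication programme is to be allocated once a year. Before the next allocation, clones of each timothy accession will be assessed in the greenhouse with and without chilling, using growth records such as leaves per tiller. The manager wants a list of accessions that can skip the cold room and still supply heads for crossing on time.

1. Base the list on heading. Most greenhouse timothy clones finish with about the same number of leaves whether chilled or not, so leaf records would exempt accessions that cannot head without cold.
2. Chill vegetative copies at 6/4 °C in 8 h days for 2, 10, 12 and 15 weeks, keeping controls at 20/15 °C in 12 h days. Stagger the starts so that all reach long days together under identical conditions.
3. Grow them at 20/15 °C and 16 h for about 100 days. Even chilled plants fail to flower at 12 h, and an accession that heads unchilled at 20 h may need cold at 16 h.
4. Log heading dates and non-heading plants separately. Count only heads, since unchilled northern plants often elongate without flowering.
5. Run the assessment again, because the same treatment can give full heading once and none the next time.
6. Book cold space for accessions that head only, sooner or more fully after chilling. Exempt those that repeatedly do equally well without it, and write "at 16 h" beside each exemption.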